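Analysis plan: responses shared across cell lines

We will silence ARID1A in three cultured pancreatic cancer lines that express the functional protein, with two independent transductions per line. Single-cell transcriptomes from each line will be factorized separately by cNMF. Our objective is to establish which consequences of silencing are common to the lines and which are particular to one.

Matching only by pathways and gene overlap would risk missing a common response. ARID1A-depleted pancreatic cancer cells yield a recurrent, weakly coexpressed factor with no dominant pathway, which carries real signal without defining a state. This is established in cultured BxPC3. Comparable factors with different genes appear in other lines, although that matching is unrepeated.

We will therefore also match by behavior:

- After scaling usages to unit sum per cell, we will take each factor's 20 leading genes and highest 5% of usage-positive cells. Median Pearson correlations between cells and between genes will come from 200 samples of at most 100 cells.
- For the primary comparison, we will generate 30 null datasets by independently permuting 1,500 variable genes plus the candidate's top 50, then refit at unchanged rank and score identically.
- Similarity will receive a two-sided empirical P value with the +1 correction.

We expect candidates to show lower cell similarity than the null. Because technical factors might too, we will seek agreement between transductions. All recurrent candidates will be retained, and those meeting both criteria will be reported as comparable factors, without state names, even where their genes differ.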